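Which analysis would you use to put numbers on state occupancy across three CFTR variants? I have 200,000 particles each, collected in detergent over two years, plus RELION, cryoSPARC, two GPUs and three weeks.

I'd pool all three datasets, run focused 3D classification without alignment in RELION, and count each variant's particles per class. Pooling gives every variant the same state definitions.

Spend the first week cleaning the stacks identically, removing only clear junk, and refining a consensus. Match pixel and box sizes, bin to about 2 Å per pixel, and give each session its own optics group. If NBD separation varies widely, sort the major states first by heterogeneous refinement in cryoSPARC, since consensus alignments will be unreliable.

In week two, classify with a soft mask around the NBDs and intracellular loops. Try four, six and eight classes with T between 4 and 20, then repeat your best setting with three seeds. Refine each class and merge those showing the same state. Use week three for cross-checking with 3D variability analysis. If the motion is continuous, compare distributions along a shared component instead. CryoDRGN is worth the time only if that leaves complex motion unexplained.

Report fractions with their spread across runs and sessions, because counting errors will be misleadingly tiny. Your biggest risk is that variant is confounded with preparation over those two years, so check that phosphorylation, ATP and detergent matched. With one preparation per variant, treat differences as descriptive, and call them particle fractions in detergent, since they need not match gating occupancies.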